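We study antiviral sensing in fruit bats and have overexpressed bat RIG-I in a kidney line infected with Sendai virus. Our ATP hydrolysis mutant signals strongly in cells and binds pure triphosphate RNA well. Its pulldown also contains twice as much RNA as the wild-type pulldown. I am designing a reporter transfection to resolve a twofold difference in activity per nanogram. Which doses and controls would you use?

Design for a much larger gap, because the mutant's RNA will probably read near background. Unable to release host duplexes, the protein apparently fills up with ribosomal RNA at the expense of viral RNA. Your binding assay lacked those competitors, and the strong signaling can come from host RNA that wild-type reporter cells ignore.

Start both samples at 250 ng per well in 24-well plates, and dilute the wild-type sample until its signal disappears. Use irrelevant-protein and RNA-binding-mutant pulldowns from infected cells as background. An ATP-binding mutant provides a comparison that should retain activity.

Read the mutant's relative activity per mass from that curve, then multiply by its relative RNA yield per protein. A product far below one means more was lost than dilution explains. Give an upper bound if nothing is detectable.

Bat RIG-I may differ from the human protein behind this prediction. Check for 28S enrichment, measure viral RNA in inputs and pulldowns, and mix the preparations to rule out inhibition.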